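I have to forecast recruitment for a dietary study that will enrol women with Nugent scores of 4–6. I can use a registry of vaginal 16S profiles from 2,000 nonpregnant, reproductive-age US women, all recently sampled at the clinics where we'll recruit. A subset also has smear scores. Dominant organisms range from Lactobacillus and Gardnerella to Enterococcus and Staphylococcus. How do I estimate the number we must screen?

An unrepresentative registry is the obvious danger, but this one comes from our own clinics. What bothers me is that eligibility depends on one test while my forecast depends on another. Bridging them with a scoring formula assumes that it describes real readings even for cases its authors never intended, and any miscount feeds straight into the budget.

By the formula, women with Enterococcus- or Staphylococcus-dominated communities look eligible, since missing lactobacilli alone earn four points. They're uncommon, but could make up a sizeable share of my apparent intermediates. I would overestimate the yield and book too few screening visits.

Their smears most often score 0–3. I couldn't have deduced that, and its cause is unknown, so I need observed scores in place of assumptions about scarce Lactobacillus reads. I'll assign reference subtypes, keeping these two separate, and find the fraction scoring 4–6 in each among women with smears. Weighting those fractions by registry frequency gives the expected yield. I'll divide our enrolment target by that, and quote a range because the rare subtypes will rest on few women.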